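About ten millivolts of depolarisation can accompany the chloride channel blocker NPPB in cultured neurons. That is probably why internal chloride can rise under a drug expected to lower it: the voltage change would push chloride through routes still open.

I've also been reading about clodronate liposomes. Placed in a mouse's abdomen to eliminate local macrophages, they travel on and wipe out most of those in the liver, where replacements later conceal the loss. The mechanisms differ, but each tool alters a second thing that the outcome may depend on.

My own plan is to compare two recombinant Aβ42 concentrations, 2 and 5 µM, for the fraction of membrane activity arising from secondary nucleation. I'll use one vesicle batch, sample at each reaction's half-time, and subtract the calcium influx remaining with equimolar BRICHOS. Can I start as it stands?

My counterpart to the voltage and the liver is the pool of finished oligomers, some of which BRICHOS neutralises. As with clodronate, the intended target would get excess credit, so my secondary fractions would be too high.

The population that vanishes, beyond anything slower nucleation predicts, is the strong and mainly primary one. The weak secondary product only shrinks. I'll drop the subtraction and fit each influx histogram as a mixture of the two. Then I'll compare their time courses with fibril mass, repeat with 2% seeds, and use an unrelated inhibitor, assigning origins only where all three agree.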